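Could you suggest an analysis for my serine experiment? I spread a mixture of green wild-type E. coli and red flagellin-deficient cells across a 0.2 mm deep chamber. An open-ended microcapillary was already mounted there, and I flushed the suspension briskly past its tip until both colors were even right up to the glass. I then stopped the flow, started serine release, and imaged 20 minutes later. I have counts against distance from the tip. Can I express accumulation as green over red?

Your red cells already reached the tip before any serine was released, and that settles the choice. Non-swimmers make a poor reference when they are loaded around a set gel and left outside a stagnant, cell-free layer that only swimmers cross quickly. Your flush swept the source and left no such layer, so use the ratio you propose. Count both colors in 10 µm bands from the tip, divide each by its distant plateau, and divide green by red. Values above one indicate accumulation. Summarize across independent chambers.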